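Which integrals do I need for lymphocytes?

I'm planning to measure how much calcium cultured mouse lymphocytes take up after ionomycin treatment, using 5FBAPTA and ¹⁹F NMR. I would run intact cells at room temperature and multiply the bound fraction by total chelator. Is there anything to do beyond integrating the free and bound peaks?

Those two peaks aren't always everything. Calcium entry into human erythrocytes adds a broad one near 7.3 ppm, seen at 37 °C but not 20 °C, worth about a third of warm lysates' calcium-dependent signal. Counting it as bound is serviceable, if not necessarily more accurate.

Lymphocytes might differ, so record a washed, partly calcium-loaded lysate at both temperatures, with an intensity reference and similarly low noise. Does a broad peak raise the bound fraction on warming and grow with extra calcium? Until you've shown two peaks suffice, wash, lyse, measure at 37 °C and include all three.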